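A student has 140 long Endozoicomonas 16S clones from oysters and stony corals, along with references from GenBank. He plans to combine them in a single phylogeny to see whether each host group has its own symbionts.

**Why could his phylogeny mislead?** Divergent 16S copies within one genome can form separate clades that resemble different symbionts.

**What should he do first?** He should type both clones and references using positions that repeatedly distinguish copies within complete genomes, then analyze one type at a time. Roughly a third may lie outside the dominant type.

**Which clades can then support host specificity?** He should use only those shared by likelihood, parsimony, and Bayesian trees, because about two-thirds of splits can differ even after filtering.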